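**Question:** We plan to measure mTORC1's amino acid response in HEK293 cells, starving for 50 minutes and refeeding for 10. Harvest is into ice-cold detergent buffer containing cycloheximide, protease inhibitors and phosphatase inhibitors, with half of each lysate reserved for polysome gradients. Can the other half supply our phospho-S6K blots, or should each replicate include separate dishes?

**Best answer:** An inhibitor sharing an experiment with your stimulus can affect the readout by an overlooked route. In amyloid assays, for instance, a blocker of protein cluster formation can also neutralise existing clusters, disguising their origin.

With cycloheximide, the concern is that cells stop replacing NPRL2, a short-lived subunit of the mTORC1 brake GATOR1, whose loss could pass for an amino acid response. That requires living cells to spend time in the drug. Yours meet it only as they are lysed on ice, after the response has happened.

Split the lysates as planned. Each replicate needs one refed dish and one mock-treated starved dish, compared by phospho-T389 relative to total S6K.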